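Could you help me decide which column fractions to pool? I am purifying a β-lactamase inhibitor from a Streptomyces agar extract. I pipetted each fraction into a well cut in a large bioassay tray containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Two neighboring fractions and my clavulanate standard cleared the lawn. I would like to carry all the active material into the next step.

Keep every fraction for now. Dilute or weak inhibitors can go unseen at 6 µg/mL, probably because the remaining enzyme still protects the bacteria. A potent standard gives no warning of this.

Load equal aliquots into three trays containing 0, 6 and 60 µg/mL penicillin G, including solvent wells. Retain all fractions with penicillin-dependent zones, even if these appear only at 60. Set aside any that clear at 0, since antibiotic activity can mask inhibition. Evidence for 60 is slim, so check lawn confluence and test sensitivity with diluted clavulanate.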